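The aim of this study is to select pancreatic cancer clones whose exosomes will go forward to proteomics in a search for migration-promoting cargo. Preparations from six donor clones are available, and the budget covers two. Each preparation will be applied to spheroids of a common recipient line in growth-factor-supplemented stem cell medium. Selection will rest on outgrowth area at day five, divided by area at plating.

Donors will be ranked by how well their exosomes restore suppressed migration. Ranking by addition alone could discard active preparations, because recipient exosomes and growth factors may already saturate outgrowth.

We will first establish a non-toxic GW4869 dose that reduces vesicle output per cell. Every preparation, at equal protein, and a liposome control will then be run with inhibitor and with matched DMSO. Each donor's score will be exosome outgrowth minus liposome outgrowth under inhibition, averaged over independent experiments. Because support for this approach is limited, we will confirm our choices in RAB27A-depleted recipients.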